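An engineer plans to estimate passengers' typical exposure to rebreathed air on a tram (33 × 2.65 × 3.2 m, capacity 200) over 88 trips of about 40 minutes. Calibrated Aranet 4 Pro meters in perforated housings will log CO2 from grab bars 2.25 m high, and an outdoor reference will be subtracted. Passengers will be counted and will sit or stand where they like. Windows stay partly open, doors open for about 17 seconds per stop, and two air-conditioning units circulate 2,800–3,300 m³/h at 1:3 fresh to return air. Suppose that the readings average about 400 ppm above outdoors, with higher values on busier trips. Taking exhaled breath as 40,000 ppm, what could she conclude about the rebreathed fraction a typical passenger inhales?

I start with the CO2 leaving passengers' mouths at 40,000 ppm. An electric tram has no other appreciable source inside, and the outdoor reference removes the background. Air conditioning doesn't scrub CO2, and condensate and surfaces take up negligible amounts. What leaves through windows, doors and vents takes the rest of the breath with it, so excess CO2 remains a good tracer all the way to the meter.

Could it linger in pockets that the meters misrepresent? The cabin holds about 280 cubic metres, so the stated circulation moves one cabin volume every five or six minutes, while mechanical fresh air replaces it only about every 20 to 25 minutes. Air is therefore stirred several times before that supply replaces it, with further mixing from movement and open windows. Warm breath also rises toward the meters. Crowded sections will run somewhat higher, and a meter directly in a supply jet would read low. But for typical exposure to be double the estimate, breathing height would need to stay another 400 ppm above the meters across many trips. With this circulation and changing passenger positions, I would expect errors of roughly tens of percent at most.

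At the last step, the sensors lag by a few minutes, which smooths door openings but barely alters a 40-minute mean. Averaging trips equally does underweight the busy ones, where more people are exposed, although her passenger counts let her adjust for that directly.

I think she can conclude that the rebreathed fraction is about 400 divided by 40,000, or 1%, meaning roughly 10 millilitres of each inhaled litre was previously exhaled by someone aboard. It is higher on busy trips, so the passenger-weighted mean will be somewhat above the simple mean. This describes shared cabin air and excludes brief exposure directly in a neighbour's breath.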